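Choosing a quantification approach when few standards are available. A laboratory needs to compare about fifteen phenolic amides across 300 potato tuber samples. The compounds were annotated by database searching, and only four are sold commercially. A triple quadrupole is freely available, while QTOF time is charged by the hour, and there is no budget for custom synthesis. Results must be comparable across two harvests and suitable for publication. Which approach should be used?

Use scheduled MRM on the triple quadrupole for all 300 samples, after one short QTOF session to check the annotations. Quantify the four available compounds against their standards and report the other eleven as normalised relative responses, which is sufficient for comparing samples and is publishable.

Book about half a day on the QTOF to collect targeted MS/MS from a pooled extract and the standards, using the column and gradient intended for the assay. Check each annotation against accurate mass and diagnostic fragments, such as m/z 131, 147, 163 and 177 for cinnamoyl, coumaroyl, caffeoyl and feruloyl groups in positive mode. Subtract the acyl ion from the precursor to check the amine too. An oxygen on the amine instead of the acyl group gives the same precursor mass, so a database can name the wrong isomer, and transitions tuned on that standard may miss your compound. Then choose two transitions per compound from the pool's own spectra and optimise collision energies on the triple quadrupole by injecting the pool. Report compounds matched to standards in both retention time and fragments as MSI level 1 and the others as level 2, or level 3 where isomers remain unresolved.

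Comparability between harvests depends mostly on batch design. Ideally, store freeze-dried powder at -80 °C and extract both harvests together in randomised order. Add a fixed internal standard at extraction, either a labelled compound or a related amide absent from potato. Inject a pooled QC every eight to ten samples for drift correction, aiming for CVs below 15 to 20%. If the harvests must run separately, extract the same reference powder in triplicate in every batch and normalise to it.

Confirm linearity with a dilution series of the pool, and check spike recovery and matrix effects for the four standards in both harvests. Use amber vials, because light converts these amides from trans to cis and can produce extra peaks.

If approximate concentrations are needed, calibrate against the closest standard and label the results as equivalents, since responses can differ severalfold. For abundant, well-resolved peaks, UV detection near 320 nm against the parent hydroxycinnamic acid gives better estimates. Running everything on the QTOF is only worth the cost if finding new compounds is also an aim.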